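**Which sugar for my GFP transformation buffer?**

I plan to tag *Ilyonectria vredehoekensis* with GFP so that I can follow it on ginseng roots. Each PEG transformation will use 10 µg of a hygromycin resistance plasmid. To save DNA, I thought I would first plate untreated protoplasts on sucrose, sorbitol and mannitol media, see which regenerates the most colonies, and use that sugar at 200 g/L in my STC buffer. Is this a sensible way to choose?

**Best answer:** That pilot is likely to steer you to the wrong bottle. This species regenerates best on sucrose, several times better than on mannitol, yet STC with 200 g/L sucrose gives few or no transformants. Sorbitol does just as badly. The same weight of mannitol gives roughly 10–40 from your 10 µg of plasmid.

For a litre of STC, combine 200 g mannitol, 7.352 g CaCl₂·2H₂O and 50 mL of 1 M Tris-Cl (pH 8.0), and make up the volume with water. Warm it if it is slow to dissolve, and look out for crystals. Use this buffer both to suspend the protoplasts and to prepare 40% PEG4000. Stick to that percentage, because at 20% or 60% even mannitol gives next to nothing.

Those yields apply to recovery in mannitol TB3, which contains 3 g yeast extract, 3 g acid-hydrolyzed casein and 220 g mannitol per litre, so use that too. Isolates can differ, and hygromycin-resistant colonies, checked against a no-DNA plate, will tell you how yours behaves. Skip the regeneration pilot and transform in mannitol.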